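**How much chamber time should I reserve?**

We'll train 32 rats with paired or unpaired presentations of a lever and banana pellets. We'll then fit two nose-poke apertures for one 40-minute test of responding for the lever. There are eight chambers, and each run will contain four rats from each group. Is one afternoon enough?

**Best answer**

Time of day might seem a problem, but every run contains both groups equally. You are also measuring a newly learned choice just once, which gives a false negative if preference takes longer than the session to emerge. That can happen with ethanol cues, where the effect may be restricted to later sessions and to rats that engage the lever, warranting about four daily tests. Exploration is an unconfirmed explanation, and brief habituation isn't a dependable cure.

Your lever predicts food, however, and food cues commonly support this response in one session with no habituation described. Reserve about four hours for four runs and changeovers. Laboratories' results do differ, so confirm the effect through your ordinary analysis, comparing active-minus-inactive pokes between paired and unpaired rats, and note which rats engaged the lever in training, since with food too the effect may be largely confined to them.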